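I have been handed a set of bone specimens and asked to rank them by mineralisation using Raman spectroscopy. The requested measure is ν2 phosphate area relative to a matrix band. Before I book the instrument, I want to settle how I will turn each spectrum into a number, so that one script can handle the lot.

I can't just total everything under ν2. The bump near 393 cm⁻¹ is matrix, and including it makes bone look more mineralised than it is. Pinning my baseline to it can cost me real phosphate, so 380–410 cm⁻¹ gets no anchors either. Integrating only 410–460 cm⁻¹ steps around the bump and is easy to script. Some organic signal still sits below the band, so I won't describe that area as pure mineral. I'll fix those limits and the baseline rule in the script and run every specimen through it.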